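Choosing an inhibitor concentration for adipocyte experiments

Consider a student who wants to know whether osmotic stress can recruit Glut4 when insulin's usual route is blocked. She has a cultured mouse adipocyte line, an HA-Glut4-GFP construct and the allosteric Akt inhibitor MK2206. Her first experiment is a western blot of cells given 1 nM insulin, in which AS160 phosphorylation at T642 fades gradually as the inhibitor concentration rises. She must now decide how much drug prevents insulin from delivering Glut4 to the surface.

The natural choice is the first concentration that gives an empty lane, but this is likely to be an overdose. MK2206 can suppress the entire translocation response while much of the T642 signal survives. A threshold, other sites or other substrates might account for this, and the explanation is unsettled. In practice, a residual band need not represent any residual function, so the dose must come from translocation itself.

Begin by expressing the reporter, with or without the drug-resistant kinase Akt2-W80A, keeping both close to endogenous abundance. After two hours of serum starvation, apply vehicle or MK2206 in half-log increments from 0.01 to 10 µM. Wait 60 minutes, then give half the samples 1 nM insulin for 30 minutes. Stain unpermeabilized cells for HA, and determine the background-corrected HA/GFP ratio in about 50 cells per condition. Perform the experiment at least three times and calculate:

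Remaining fraction = (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone)

The working dose is the lowest that brings this fraction within a preset tolerance appropriate to the noise, typically 5–10%. About 1 µM is usually enough. Blots confirm that Akt was engaged but supply no cutoff.

Specificity is then established by rescue, since healthy-looking cells can still suffer off-target effects. At the working dose, W80A cells should respond across insulin concentrations just as uninhibited controls do. Without inhibitor, the mutant should not alter the response. Beyond 1 µM, failed rescue may mean that the drug inhibits the mutant or acts elsewhere. Resistance to ATP-competitive inhibitors should not be assumed.

These figures derive from one mouse line, and experience elsewhere is mixed, so readers should measure phosphorylation and translocation side by side in their own system. Saturating insulin, briefer pre-incubation, different cells and different Akt outputs each call for a fresh titration.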